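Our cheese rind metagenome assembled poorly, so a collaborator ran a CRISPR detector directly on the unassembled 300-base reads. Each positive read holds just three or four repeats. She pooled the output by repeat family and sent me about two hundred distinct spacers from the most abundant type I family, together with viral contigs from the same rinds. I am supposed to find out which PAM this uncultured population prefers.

Two hundred spacers sounds comfortable, but the detector judged each read separately, so every boundary came from what was effectively a tiny array. It could have left a piece of repeat on the spacers, and pooling would preserve that mistake. Mapping them straight away would then add about three mismatches for every four stray bases, while a stray 5′ piece would cover the position of the PAM.

I'll begin by putting the reads in one orientation, guided by a characterized related repeat. Because calls may differ between reads, I'll batch spacers by their exact reported repeat. For each batch I'll make two logos of the spacers themselves, one anchored at each end. A terminal run of several nearly unanimous positions gets restored to the repeat, with the cut placed where the logo flattens. Repeats with spacers on both sides in the raw reads should confirm the longer version.

Then I'll map to the viral contigs, omit arrays, filter whole-spacer alignments, and examine both flanks for a provisional PAM. A signal on the 3′ side would make me recheck orientation.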